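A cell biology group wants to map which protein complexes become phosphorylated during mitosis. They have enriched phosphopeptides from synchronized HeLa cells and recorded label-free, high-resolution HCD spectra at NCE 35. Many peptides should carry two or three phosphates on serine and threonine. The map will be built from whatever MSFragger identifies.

A precursor carrying n phosphates weighs its unphosphorylated mass plus n × 79.96633. Energetic collisions strip most of them, so fragments reveal the sequence largely without phosphate. One summed offset therefore suffices, while variable modifications predict intact fragments that are mostly missing.

It follows that you should disable variable phosphate and use labile offsets for n = 0, 1, 2 and 3 on S, T and Y. Expect roughly 15% more matches than using both representations, an advantage that fades by NCE 25. Evidence for that size is sparse, so try both on a representative file.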